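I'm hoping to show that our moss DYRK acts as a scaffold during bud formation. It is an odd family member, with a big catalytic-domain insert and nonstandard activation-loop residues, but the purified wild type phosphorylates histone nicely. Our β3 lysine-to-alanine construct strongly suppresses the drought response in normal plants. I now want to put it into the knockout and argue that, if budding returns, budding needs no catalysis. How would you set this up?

Measure the allele's activity first. In such an unusual DYRK it might retain around half, possibly enough to restore budding through catalysis. The precedent is thin, but your drought phenotype cannot exclude this, because half-active mutants can be dominant negative while much weaker ones have no effect.

Purify it alongside catalytic-aspartate, loop tyrosine-to-phenylalanine and nonstandard-loop-residue mutants. Compare equal amounts on histone in replicated, linear reactions, including a mock purification. Compute 100 × (mutant − mock) / (wild type − mock). Attempt the rescue with a stable mutant near background, expressed at wild-type levels.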